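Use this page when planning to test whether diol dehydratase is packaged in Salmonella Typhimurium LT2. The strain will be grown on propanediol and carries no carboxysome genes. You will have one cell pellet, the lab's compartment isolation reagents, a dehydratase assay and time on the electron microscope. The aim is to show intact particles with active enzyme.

A single purification misleads when LT2 makes α-carboxysomes as well as Pdu compartments, because each type's procedure then recovers only its own enzyme activity at detectable levels. This strain has no carboxysomes to miss, so the Pdu procedure alone is correct.

1. Suspend the cells in Tris, KCl, magnesium and propanediol buffer mixed 2:3 with B-PER II. Include lysozyme to weaken the cell wall and DNase I to reduce viscosity.
2. Leave the suspension for 50 minutes at room temperature so that the cells lyse.
3. Clarify at 12,000 × g to remove debris, and keep the supernatant.
4. Spin at 20,000 × g for 20 minutes to collect the compartments.
5. Wash and resuspend the pellet, then clarify again, to remove leftover soluble protein and debris.
6. Measure dehydratase activity per milligram of protein, and examine the same material by electron microscopy to confirm that the polyhedra are intact.
7. Report the result from this one preparation, since it matches the compartment you are asking about.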